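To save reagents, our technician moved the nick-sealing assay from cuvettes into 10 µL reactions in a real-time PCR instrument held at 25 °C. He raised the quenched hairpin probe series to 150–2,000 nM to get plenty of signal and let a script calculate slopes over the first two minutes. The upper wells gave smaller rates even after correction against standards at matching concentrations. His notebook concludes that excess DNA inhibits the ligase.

Matched standards correct static signal loss, but concentrated beacon can also respond late, which mimics inhibition on a thermocycler too. He should rebuild the series around 10–225 nM, even if saturation is incomplete, and fit only below concentrations whose raw curves lag. Trouble may start around 300 nM, though support for that figure is limited. To test his conclusion, he should run short, matched reactions with end-labelled, quencher-free DNA up to 2,000 nM on a denaturing gel. Inhibition deserves fitting only if fraction ligated multiplied by concentration drops there too.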